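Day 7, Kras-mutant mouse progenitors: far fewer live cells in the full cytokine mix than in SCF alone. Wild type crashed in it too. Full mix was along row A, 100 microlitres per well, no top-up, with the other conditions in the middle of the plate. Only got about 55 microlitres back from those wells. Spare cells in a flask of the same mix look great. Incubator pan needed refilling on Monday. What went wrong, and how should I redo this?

This is almost certainly evaporation. Row A is an exposed edge, the pan ran low, and dropping from 100 to 55 microlitres concentrates the salts about 1.8-fold, enough to kill either genotype. The healthy flask argues that the mix is fine.

Repeat with 200 microlitres per well in the inner 60 wells, scattering conditions and genotypes among them. Fill the perimeter with sterile PBS, keep the pan topped up, and gently change half the medium every two to three days. Use fresh cells if possible, since a week in full mix may have matured the spares.

Include a few medium-only wells and measure them on day 3. If they lose over 10%, use a breathable seal or a vented humidified box. Discard this run's cytokine comparison, because position and treatment are confounded.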